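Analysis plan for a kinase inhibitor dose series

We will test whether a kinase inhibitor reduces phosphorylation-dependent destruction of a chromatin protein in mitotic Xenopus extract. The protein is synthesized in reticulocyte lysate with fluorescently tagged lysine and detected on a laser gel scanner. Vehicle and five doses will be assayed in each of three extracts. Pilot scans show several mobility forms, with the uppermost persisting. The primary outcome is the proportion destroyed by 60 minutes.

Every dose will be run with both untreated and dephosphorylated substrate from a single translation. For dephosphorylation, we will apply immobilized alkaline phosphatase for 30 minutes at 37°C, at a bead quantity that reduces the input to its fastest form. Both preparations and a plain-bead control will go through desalting spin columns, so that no phosphatase beads enter the extract. Lysate lot, lysate fraction, calcium and EGTA will be fixed.

Untreated substrate alone could distort the dose response. Phosphates acquired during synthesis may let molecules reach a degradation-resistant, hyperphosphorylated state early, understating destruction in vehicle. Fluorescent detection does nothing to remove that head start.

We will calculate the proportion destroyed as 1 − S(60)/S(0), where S is background-corrected fluorescence summed over all forms. Intermediate samples will show rates and when the uppermost band appears. Preparations will be compared within each extract.

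Because this bias has been described for only one substrate, we will report its size here. If treatment consistently delays the uppermost band and increases destruction in vehicle, treated substrate will supply the primary analysis. If the preparations agree, we will use untreated substrate.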